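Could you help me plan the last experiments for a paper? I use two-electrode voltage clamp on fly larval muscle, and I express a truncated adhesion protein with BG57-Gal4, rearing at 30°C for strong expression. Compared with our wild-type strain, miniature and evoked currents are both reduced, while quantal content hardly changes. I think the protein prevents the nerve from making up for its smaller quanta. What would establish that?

Your most important missing group is BG57-Gal4/+ alone. At 30°C, a muscle driver can reduce quantal size by a third or so and push quantal content up by around half. Your small miniatures may therefore come from the driver, while your apparently unchanged release may be a substantial drop.

Start by rearing wild type, heterozygous driver, transgene-only and experimental larvae together. Record them all at the same holding potential and calcium concentration. For each junction, divide mean evoked current by mean miniature current to obtain quantal content.

Next, compare the driver with wild type to see how much compensation is already under way, and compare transgene-only larvae with wild type to detect leak or an insertion effect. Then test your experimental group against the driver. Do not also require a difference from wild type, since losing compensation can bring release right back to that level.

Express your miniature amplitude and quantal content as fractions of the driver values, m and q. If m is below 1, compensation is complete when q is about 1/m, partial when q lies between 1 and 1/m, and no greater than the driver's when q is 1 or less. If m stays near 1 and q falls, consider both lost compensation and lower baseline release.

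The other decisive experiment is to repeat all four groups at 25°C. Warm larvae with impaired receptors can fail to compensate even when no homeostasis gene has been touched. Verify that your protein is still well expressed, because weaker Gal4 activity could also erase the phenotype. Include a receptor impairment that shrinks miniatures comparably, and show that it is compensated under your conditions. Measure input resistance and count boutons too, as heat can lower both.

The sizes I quoted rest on limited voltage recordings, so let your own controls set the offset for currents. A failure that persists in cool larvae, while the receptor control compensates, would support your claim.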